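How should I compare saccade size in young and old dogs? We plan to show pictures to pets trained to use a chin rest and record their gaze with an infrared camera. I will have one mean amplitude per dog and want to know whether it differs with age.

Most people would drop recordings that fail a quality cutoff and run a t-test. However, every dog could pass while one age group still loses more samples.

That matters in children with and without ADHD doing virtual reality search. There, accounting for unequal loss can make a significant saccade difference inconclusive, even with most recordings missing no more than about 1%. It hasn't been established in dogs, so check yours.

Work out the percentage of invalid samples per dog and plot it by age group, separately for each task. If amounts and gap patterns look alike, keep your simple comparison. If loss differs, fit `amplitude ~ age_group` and `amplitude ~ age_group + percent_invalid`. Do so even if aging itself makes eyes harder to track, since those gaps could still distort amplitude.

Publish both age estimates with confidence intervals. The second is a sensitivity check whose accuracy against the first has yet to be assessed. If they agree closely, say that the difference withstands adjustment for overall loss. If it drops substantially or becomes inconclusive, or the loss ranges don't overlap, avoid claiming an artifact and say that you cannot disentangle age from tracking quality.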